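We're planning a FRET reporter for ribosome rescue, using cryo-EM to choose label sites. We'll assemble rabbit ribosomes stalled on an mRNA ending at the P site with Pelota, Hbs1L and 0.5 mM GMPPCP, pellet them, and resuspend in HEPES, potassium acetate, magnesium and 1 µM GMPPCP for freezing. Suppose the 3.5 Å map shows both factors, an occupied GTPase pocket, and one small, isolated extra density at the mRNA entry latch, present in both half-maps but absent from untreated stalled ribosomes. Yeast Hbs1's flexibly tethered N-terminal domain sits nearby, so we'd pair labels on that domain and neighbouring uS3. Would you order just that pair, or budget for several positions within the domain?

Both ordering options assume that the extra density belongs to the Hbs1L N-terminal domain. Its presence in both half-maps argues against noise, and its absence from untreated ribosomes ties it to the treatment. But that treatment adds Pelota, Hbs1L and GMPPCP together. The yeast position makes the domain a reasonable candidate, and a flexible tether would explain the missing connection, yet a small, isolated feature without a recognisable fold or side chains cannot be assigned by proximity.

One alternative is GMPPCP itself, which at 0.5 mM could lodge among the bases and basic residues of an entry channel left empty by the truncated mRNA. Pelleting and resuspending at 1 µM should largely empty a weak site, so this is less likely, although tight binding or carryover could preserve it. The occupied GTPase pocket says nothing about a second site. The density could also be a Pelota segment or a ribosomal tail that becomes ordered when the factors bind, and the wash would remove neither.

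Several positions within the domain would protect against a poorly placed dye, but all would share the risk that the domain sits elsewhere or stays mobile in the rabbit complex. A weak FRET signal would then be hard to distinguish from a labelling problem, so the assignment is worth testing first.

Before ordering either set, make one comparison map using Hbs1L lacking the N-terminal domain, with identical nucleotide and handling. If both factors remain bound and the density disappears, that and the yeast position justify ordering the single pair. If it persists, or the truncated factor fails to bind and leaves the assignment unresolved, design the reporter around a well-resolved site on Pelota or the Hbs1L core and a nearby ribosomal protein.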